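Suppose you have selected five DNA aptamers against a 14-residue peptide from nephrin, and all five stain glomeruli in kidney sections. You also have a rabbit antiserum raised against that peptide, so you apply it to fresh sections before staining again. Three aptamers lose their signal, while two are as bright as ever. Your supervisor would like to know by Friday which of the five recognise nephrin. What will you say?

Results like these can arise because a rabbit and an aptamer selection choose their sites differently. Antibodies favour immunogenic stretches, and aptamers have no such constraint. Since seven or eight residues can make an epitope, your antiserum may occupy half the peptide and leave the rest available. The two bright aptamers could be binding there, or to another molecule.

So ask whether they can bind peptide that antibody is already holding. Load protein A beads with the antiserum, give half of them peptide, and wash thoroughly. Add each aptamer to both halves, wash, elute and count copies by real-time PCR. Divide copies with peptide by copies without. Clear enrichment, while a blocked aptamer stays near background, points to a second epitope.

Then return to the kidney. Premix the aptamer with a 50-fold molar excess of recombinant nephrin and stain with that mixture. Its signal should fade, while an unrelated aptamer's should hold. Confirm by blotting an aptamer pull-down for nephrin.

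If everything agrees, keep the aptamers, although knockout tissue would be stronger evidence. Until then, your answer is "unresolved".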